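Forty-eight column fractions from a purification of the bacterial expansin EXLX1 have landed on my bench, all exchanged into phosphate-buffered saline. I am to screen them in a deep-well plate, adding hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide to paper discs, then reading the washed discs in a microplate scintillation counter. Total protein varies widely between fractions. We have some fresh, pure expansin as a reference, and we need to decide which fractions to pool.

A quick screen at HTG's optimum, pH 5.5, could have me discard the best fractions, because expansin barely stimulates the enzyme there. Without carrier protein, I might also pool fractions that are merely rich in protein. Moving to plates changes neither problem.

1. I will spend the first plate on pH, testing reference expansin against saline at 4.5, 5.5, 6 and 6.8. I will subtract inactive-HTG blanks and take R as expansin counts over saline counts. I expect the best contrast at 4.5, almost none at 5.5 and a moderate one above that. The largest reproducible R wins, provided this counter reads those wells well above background.
2. I will set the succinate using a scaled-up mock reaction, since the samples' phosphate shifts the final pH.
3. Triplicate wells will receive 20 mg of alkali-treated, washed discs and 20 µl of fraction, saline or reference. The reference doses will include 400–800 ng.
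4. Every well then gets 10 µl containing HTG, 1 kBq of label, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). BSA appears to prevent HTG's immobilisation on cellulose, which other proteins might also do, and it leaves true stimulation intact.
5. I will seal the plates for 24 hours at 22°C, keeping HTG in its linear range, and stop with 30% formic acid.
6. The discs will go into resistant vessels for 6 M NaOH, first for 12 hours at 20°C and then for an hour at 100°C, with my face protected. They will rinse overnight in running water before counting.
7. I will read each fraction from the reference curve, which need not be straight.

Before pooling, I will check that positives respond to dose, survive extra BSA, lose their effect with soluble xyloglucan and give background without HTG. Evidence for this assay is limited, so I will also spike an inactive fraction with reference protein to check recovery.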